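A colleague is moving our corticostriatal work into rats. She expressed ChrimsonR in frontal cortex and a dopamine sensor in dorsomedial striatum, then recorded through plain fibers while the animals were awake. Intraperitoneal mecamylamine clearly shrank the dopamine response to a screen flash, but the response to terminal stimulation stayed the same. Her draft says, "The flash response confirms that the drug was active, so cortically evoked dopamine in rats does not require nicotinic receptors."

Review: The flash is not an adequate positive control for this claim. In mice, a systemic dose as high as 10 mg/kg can cut visually evoked dopamine by more than half while barely touching the optogenetic response. Yet that optogenetic response also loses more than half its size when the drug is delivered into the recorded tissue. Her rats could be giving the same false negative.

She should infuse through an optofluid cannula, an optical fiber combined with a drug channel, even if this requires another cohort. Injecting more drug invites peripheral effects, and reducing the light is not a proven remedy.

The mouse settings offer a starting point, although their support is narrow and she must pilot them in rats. She should fill a pump-driven 10 µL gas-tight syringe with fresh, filtered mecamylamine at 2 µg/µL in sterile saline. The baseline should last about 7.5 minutes, with a trial every 30 seconds consisting of one pulse, or three or ten at 20 Hz (625 nm, 5.5 mW, 10 ms each). She should then deliver 0.6 µL at 0.06 µL/min and repeat the trials. Each rat also needs an identical saline session on another day, in counterbalanced order, to reveal losses from fluid and rundown.

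For analysis, she should find the peak in the two seconds after stimulation, applying one shared mean and standard deviation to both recordings if she z-scores. The quantity to compare between drug and saline, within each rat and pulse count, is 100 × post-infusion peak / baseline peak.

A larger loss with drug would support nicotinic dependence, provided evoked acetylcholine or cholinergic interneuron calcium signals persist. That check matters because mecamylamine at roughly 10 mM can also block NMDA receptors. For now, the draft can say only that systemic dosing did not reduce the optogenetic response.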